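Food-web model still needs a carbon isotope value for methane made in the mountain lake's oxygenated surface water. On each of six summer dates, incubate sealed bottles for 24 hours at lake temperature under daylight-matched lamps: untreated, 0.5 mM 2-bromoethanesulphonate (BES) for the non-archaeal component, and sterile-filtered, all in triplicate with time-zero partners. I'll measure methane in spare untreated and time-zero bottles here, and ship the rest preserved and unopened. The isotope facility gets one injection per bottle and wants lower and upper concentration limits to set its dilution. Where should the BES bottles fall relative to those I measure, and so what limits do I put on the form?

If BES only blocked archaeal methanogenesis, and nothing consumed methane, those bottles would finish between the time-zero and untreated values. But what else does 0.5 mM BES do in mountain lake water?

It adds 1 mM organic carbon, about 12 mg per litre, and 0.5 mM sulphonate sulphur to water that is probably poor in both. Some bacteria can use sulphonates. If even a small share is metabolized, it could stimulate growth and phosphorus demand, encouraging the cleavage of methylphosphonate, which releases methane. The dose might also stress illuminated phytoplankton and change their release of methylated compounds. Neither effect is certain within 24 hours, but oxygenated water may contain little archaeal activity to inhibit, so even modest stimulation could lift the BES bottles above the untreated ones.

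Is time zero at least a floor? Methane oxidizers have oxygen available and may keep working while production is inhibited, taking the concentration below its starting value. If BES impairs them instead, methane could rise further. The untreated spares reveal neither response.

The lamps and seals are common to all treatments, so their ordinary effects are already represented in your spares, although any photochemistry involving BES is not. Effective preservation should simply hold whatever concentration was reached. Filtration, however, can strip dissolved gas, so the sterile bottles may be the lowest of all.

Could you just write very wide limits? Nothing here tells you how wide, and with one injection per bottle, a wrong dilution could lose the very samples meant to give the non-archaeal value. You already measure methane locally, so extra bottles are cheap by comparison.

The BES bottles could therefore fall above, between or below your two measurements. Add spare BES and filtered bottles on each date, since the community will change over the summer, and measure them before completing the form. Give limits spanning the measured values plus replicate scatter, with separate dilutions by treatment if needed. If BES exceeds untreated, raise its upper limit accordingly and keep its isotope value out of the model, because it would reflect a perturbed process.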